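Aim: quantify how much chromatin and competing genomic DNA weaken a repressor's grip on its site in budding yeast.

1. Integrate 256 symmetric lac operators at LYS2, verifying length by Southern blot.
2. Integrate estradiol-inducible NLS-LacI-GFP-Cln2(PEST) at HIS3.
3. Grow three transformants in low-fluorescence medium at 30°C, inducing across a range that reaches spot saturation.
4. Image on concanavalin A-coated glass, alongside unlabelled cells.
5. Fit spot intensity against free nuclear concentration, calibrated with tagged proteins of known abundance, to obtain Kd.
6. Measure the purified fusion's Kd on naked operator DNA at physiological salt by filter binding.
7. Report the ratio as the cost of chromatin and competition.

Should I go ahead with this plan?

For the ratio to measure chromatin and competition, both numbers must describe binding equilibria. Using the same fusion in both settings largely accounts for the tags' effects on affinity, and the Southern blot checks the starting array length. The array will soak up repressor, but fitting against free rather than total concentration addresses that. Nonspecifically bound protein will count towards the diffuse nuclear signal, which is appropriate because competition is part of what you want to measure.

The degron is harder to dismiss. LacI binds the symmetric operator very tightly and can remain on naked DNA for tens of minutes or longer, while Cln2 PEST gives a half-life of roughly half an hour. If bound protein is degraded, operators are vacated by destruction as well as dissociation. The apparent Kd then becomes the sum of the dissociation and removal rates divided by the association rate. As a rough illustration, a two-hour binding half-life combined with a half-hour protein half-life would inflate it fivefold. Filter binding has no such turnover, so you would attribute the difference to chromatin despite a clean saturation curve and agreement among transformants. The effect would be small if LacI exchanges within a few minutes in the nucleus, but the plan does not establish that.

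Rapid turnover also leaves a larger share of GFP immature. Those dark molecules still bind operators, so calibration against stable tagged proteins would underestimate repressor concentration. This pushes the answer the other way, and you cannot rely on the errors cancelling.

I would make two changes before proceeding. Remove the PEST sequence from the fusion in both measurements, using estradiol to set its level. Then measure spot recovery after photobleaching, to check that exchange is much faster than the cell cycle, since replication also displaces repressor. If it is not, report an apparent steady-state affinity rather than a chromatin cost. I am fairly confident the degron risks biasing the ratio, but less sure by how much.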